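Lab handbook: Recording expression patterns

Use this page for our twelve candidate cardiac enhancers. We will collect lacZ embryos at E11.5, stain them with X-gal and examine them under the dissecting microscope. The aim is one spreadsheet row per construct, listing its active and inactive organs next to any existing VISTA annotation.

1. Hide the annotations and score every liver deliberately. Some "heart-specific" enhancers also stain liver, although this rests on expert viewing and unquantified pictures of individual embryos.
2. Revisit candidates accessible in fetal liver first. Known cases share that feature, but inaccessible candidates aren't thereby cleared.
3. Section a few apparent negatives to test your scoring. Include liver-positive and stained nontransgenic embryos to reveal stain loss and background.
4. If reporter stain appears only in sections, section such embryos before entering "liver inactive". If both views agree, continue with careful whole-mount scoring.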